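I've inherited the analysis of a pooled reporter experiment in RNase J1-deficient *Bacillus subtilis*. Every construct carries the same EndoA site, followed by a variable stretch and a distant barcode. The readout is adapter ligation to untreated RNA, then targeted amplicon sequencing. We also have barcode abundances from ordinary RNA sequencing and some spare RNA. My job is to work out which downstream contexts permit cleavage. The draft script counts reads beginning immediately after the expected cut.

That script would make nearly every construct look uncut. It counts +1, where EndoA leaves a hydroxyl that the ligase cannot use. What we can capture in this host is the monophosphate exposed when an unidentified activity removes two nucleotides. I need to count from +3 onward.

Counting only +3 would mislead me too, since trimming can continue and depends on the region we varied. With guanosine at +6, I expect just +3. With a pyrimidine, I expect +3 and +5, and with adenosine, additional starts at +6 or beyond.

First, I'll build a profile for each barcode and score every position as its count over the 90% winsorized mean of the following 50 nt, excluding the first two. The usual starting cutoffs are a score above 7.5 and over 10 reads per million coding-sequence reads, though the abundance cutoff will need resetting for amplicons. I'll inspect each cluster before summing it and dividing by barcode abundance.

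Second, I'll request end-enriched sequencing with cDNA circularization on the spare RNA. That detects +1 whatever its phosphorylation state.

Third, I want upstream 3′ ends for representative constructs in a host without the four known 3′ exonucleases. The RNA must be dephosphorylated first, because 3′ or cyclic phosphates block ligation.

Fourth, I'll overlay the maps. A fixed upstream end abutting +1, with ligatable starts two or more bases later, means one cut followed by trimming. Adjacent ends that both ligate untreated would instead suggest an untrimmed cut by another enzyme.

Finally, an EndoA deletion should eliminate both +1 and the shifted starts, relative to local RNA levels.

I'll be cautious about ranking variants. The share of product that gets trimmed is unknown, and a context that stabilizes the fragment could masquerade as one that improves cleavage.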